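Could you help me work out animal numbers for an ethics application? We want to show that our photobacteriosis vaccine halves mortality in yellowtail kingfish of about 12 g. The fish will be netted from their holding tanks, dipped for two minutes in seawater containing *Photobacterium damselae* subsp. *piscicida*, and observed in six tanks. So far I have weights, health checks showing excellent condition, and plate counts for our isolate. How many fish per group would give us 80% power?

Most people would enter 70% control mortality into a power calculator and trust a stronger bath to deliver it. That is unlikely to work. This bacterium appears to enter intact kingfish poorly, and short dips cause low, erratic mortality even at 10⁷ CFU/mL. Detecting a halving takes about 30 fish per group if 70% of controls die, but about 200 if only 20% do. Secure that rate first.

1. Request approval for a single 1–2 mm scalpel cut on the tail under anesthesia. Providing this entry site is what makes mortality follow dose.
2. Mark the groups, allowing implanted tags two to three weeks to heal.
3. Three weeks before challenge, pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in cut, unvaccinated cohort mates, with about 20 per dose across two tanks. Include intact fish, because evidence for wounding is limited.
4. Check that deaths rise with dose in both tanks, and select the concentration giving 60–80% mortality, probably 10⁶–10⁷ CFU/mL.
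5. Estimate fish per group as n = 7.85 × [c(1 − c) + v(1 − v)]/(c − v)², where c is the proportion of controls dying and v = c/2. This assumes a two-sided 5% test. Add a margin for losses and pilot uncertainty.
6. Have a blinded operator anesthetize, cut and promptly dip every fish for two minutes in an aerated bath verified by plate count.
7. Split each group equally among the observation tanks at about 22°C. Uninjured fish rarely catch this infection from tankmates. Cut fish might, so budget for cut, sterile-bath controls in shared tanks and on separate water.
8. Euthanize moribund fish, test them and survivors by kidney culture and PCR, and report relative percent survival as 100 × (1 − v/c), using observed mortalities.

State that cutting may miss protection acting at the skin. If the committee declines it, intraperitoneal injection also gives dose-dependent mortality.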